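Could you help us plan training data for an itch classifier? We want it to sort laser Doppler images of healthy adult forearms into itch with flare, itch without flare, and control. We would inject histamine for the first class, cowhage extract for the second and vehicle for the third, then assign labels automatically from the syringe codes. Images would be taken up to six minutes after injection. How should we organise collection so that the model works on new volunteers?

The cowhage in your second class is going through a needle. Spicules raise perfusion over about 1 cm², but injected extract produces a flare roughly ten times as large. Your syringe codes would teach the classifier to call flaring skin flare-free. The likeliest cause is recruitment of mechano-insensitive C-fibres, on which widespread flare depends. I would give up that view if nerve recordings showed them staying silent during the flare, but the labels would be wrong all the same.

First, replace the extract with 100 mM β-alanine or 0.04 mg/mL BAM8-22 in sterile synthetic interstitial fluid at pH 7.4. Avoid chloroquine, which also flares widely when injected. Give 50 µL intracutaneously at separate volar sites, 10 minutes apart. Keep histamine to verify flare detection and vehicle to capture the injection's own effect.

Second, fix the imaging geometry. A 4.5 × 4.8 cm field scanned from 30 cm will serve. Scan at baseline, 1.5 minutes and 3.5 minutes, and add a scan at six minutes. These doses avoid widespread flare through 3.5 minutes, and I expect the last images to be usable too, but spreading perfusion in them would persuade me to shorten your window.

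Third, collect separate 0–10 itch and pain ratings every 10 seconds for six minutes. About a fifth of people will not itch with a given agent, so recruit extra volunteers. Roughly two thirds will feel mild pain.

Fourth, label each trial from its scans and ratings. Start with about 1 cm² of raised perfusion as the cutoff, and review borderline images by eye, because local responses can run slightly over and BAM8-22 can leave a small erythema.

Finally, keep each volunteer's images together when splitting training and test sets. Build your second class only from β-alanine or BAM8-22 trials with confirmed itch and no widespread flare.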